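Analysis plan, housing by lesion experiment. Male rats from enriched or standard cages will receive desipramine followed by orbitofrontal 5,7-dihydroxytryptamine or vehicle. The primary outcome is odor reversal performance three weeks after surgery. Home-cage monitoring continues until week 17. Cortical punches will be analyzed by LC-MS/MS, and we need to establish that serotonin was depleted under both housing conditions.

Verification will use separate, identically operated lesion and sham rats from each housing condition, collected as reversal begins. Orbitofrontal serotonin can be roughly 80% depleted at three weeks yet recover fully by about three months, probably because surviving neurons regrow axons. Medial prefrontal recovery is only partial. Each verification group needs about 16 × (SD/expected deficit)² + 1 rats for 80% power at two-sided alpha 0.05. Week 17 values should approach sham and will not justify exclusions. Because evidence on timing is limited, we will pilot it under both conditions.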